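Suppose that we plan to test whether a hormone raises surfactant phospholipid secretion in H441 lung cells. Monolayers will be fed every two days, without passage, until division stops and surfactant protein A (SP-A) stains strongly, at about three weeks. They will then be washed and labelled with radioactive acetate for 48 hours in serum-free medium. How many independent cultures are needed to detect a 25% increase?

The usual worry, that serum lipids will swamp the measurement, can be dismissed because collection is serum-free and only labelled lipid is counted. The weaker point is that readiness is judged by one property while the experiment concerns another. When a function needs many steps, an indicator that needs only a few can stay normal after the function fails. Some people's B cells, for example, give a strong early signal on meeting the cytokine IL-13, yet respond poorly the next day, because a shortened receptor starts the process and suppresses its later stages.

Here SP-A is the reassuring signal, and lipid export is the later response. We could overrate the cultures, then declare the hormone inactive in cells too run-down to respond. More replicates would not help.

In unpassaged A549 lung cells in DMEM, late signs of maturity do mislead. Secretion per unit protein peaks near day 7, and phosphatidylglycerol synthesis nearly vanishes by day 25, when arrested growth and renewed SP-A accompany falling respiration and cell death. For H441 this is only a suspicion, so run a pilot. Harvest on days 4, 7, 10 and 21, each after 48 hours of labelling. Divide secreted lipid counts by cell protein, and stain unlabelled wells with annexin V and propidium iodide, since dying cells can shed lipid. Choose the day with high output and good viability, and calculate the sample size from the variation on that day.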